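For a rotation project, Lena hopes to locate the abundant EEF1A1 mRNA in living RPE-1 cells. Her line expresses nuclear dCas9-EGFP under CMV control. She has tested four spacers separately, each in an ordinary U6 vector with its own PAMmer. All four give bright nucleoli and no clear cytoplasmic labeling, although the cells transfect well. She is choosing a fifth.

**1. Why might the fifth spacer also fail?**
Her cells probably make far more dCas9 than one cassette can supply with guide. Empty dCas9 accumulates in nucleoli, and swapping spacers leaves that imbalance in place.

**2. What should she build instead?**
She needs one plasmid with three to six complete U6–spacer–scaffold–terminator units, ideally paired with inducible dCas9 kept at a low level.

**3. How can she test this explanation?**
She should compare one, three and six copies, since requirements vary between lines. Cytoplasmic labeling should climb above matched non-targeting controls as the nucleoli clear.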